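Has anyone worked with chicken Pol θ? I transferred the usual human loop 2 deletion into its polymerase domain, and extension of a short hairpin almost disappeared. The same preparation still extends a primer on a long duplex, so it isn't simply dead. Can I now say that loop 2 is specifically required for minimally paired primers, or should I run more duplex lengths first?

More duplexes won't settle it, because losing one primer contact could also hurt mainly on difficult substrates. Check your endpoints on a DNA-bound structure, since that deletion can take a primer-binding arginine at its edge. Put only that residue back. Separately, delete just the disordered middle, and make the arginine-to-alanine substitution in undeleted protein. Compare enzyme amounts giving equal hairpin extension across a thousandfold range, including wild type. If both new deletions work and the substitution hurts, the hinge explains your result. Rescue isn't established across species, so test it in yours.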